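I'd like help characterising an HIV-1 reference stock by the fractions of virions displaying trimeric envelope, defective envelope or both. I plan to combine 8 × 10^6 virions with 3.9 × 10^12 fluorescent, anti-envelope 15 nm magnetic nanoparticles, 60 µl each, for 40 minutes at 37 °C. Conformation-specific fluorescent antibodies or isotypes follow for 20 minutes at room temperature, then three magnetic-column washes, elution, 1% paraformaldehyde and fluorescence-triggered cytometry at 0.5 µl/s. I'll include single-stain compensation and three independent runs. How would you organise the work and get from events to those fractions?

The double-positive fraction is the most vulnerable number, because two crosslinked virions could look like one carrying both envelope forms. However, you have about 500,000 nanoparticles per virion, at roughly 50 nM. Accessible capture sites should be coated within seconds to minutes, whereas each virion, at 7 × 10^7 per ml, meets another roughly once every 15 to 30 minutes, and few encounters will stick. The detection antibodies face the same scarcity of partners. Clumping could matter for a double-positive fraction of a few percent, but is unlikely to create a substantial one.

Coincidence in the laser is a separate possibility. A 0.5 ml eluate could give up to 8,000 virions per second, so run a dilution series and work where counts scale with dilution while intensities and fractions stay constant.

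I'd first titrate the antibodies and confirm that they don't compete with each other or the capture antibody. In each run, process the double stain, single stains, isotypes and a virus-free sample together. Trigger on nanoparticle fluorescence, using the virus-free sample to set the threshold above free nanoparticles. Mixing two separately single-stained aliquots before the column will estimate false doubles arising from that point onwards.

Your plan should work as it stands. Compensate, gate on nanoparticle-positive events, and set quadrants from the isotypes and single stains. Subtract volume-matched virus-free counts to obtain trimer-only (T), defective-only (D) and double-positive (B) counts, then divide each by T + D + B. Report double negatives separately, since they may include both weakly stained virions and nanoparticle background. Give the mean and spread of the three runs, describing the results as fractions of captured virions with detectable envelope staining.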